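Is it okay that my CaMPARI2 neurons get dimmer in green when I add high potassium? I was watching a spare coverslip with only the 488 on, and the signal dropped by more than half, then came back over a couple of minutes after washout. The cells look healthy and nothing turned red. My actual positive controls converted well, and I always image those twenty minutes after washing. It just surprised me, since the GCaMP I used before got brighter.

Yes, that is exactly what CaMPARI2 should do. Unlike GCaMP, it gets dimmer when it binds calcium, so a drop of more than half in high potassium is reasonable, and the recovery reflects the neurons clearing calcium after washout. Nothing turned red because conversion also needs violet light, around 405 nm.

Your twenty-minute wait is comfortably longer than the recovery you saw, so leftover dimming shouldn't affect your red/green ratios. Carry on as you are. The dip also makes a handy check that a new batch of neurons responds before you commit to photoconversion.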